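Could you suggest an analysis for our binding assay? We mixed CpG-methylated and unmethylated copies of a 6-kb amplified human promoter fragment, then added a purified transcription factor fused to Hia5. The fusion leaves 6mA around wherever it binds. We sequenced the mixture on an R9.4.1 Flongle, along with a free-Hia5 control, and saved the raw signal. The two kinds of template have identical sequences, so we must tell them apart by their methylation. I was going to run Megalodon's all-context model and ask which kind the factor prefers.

Change the CpG caller first. Binding puts 6mA beside the CpGs that identify each template, and the resulting current shifts make that Megalodon model much less accurate. Misassigned bound molecules could distort the apparent preference. Nanopolish and nanoHiMe use hidden Markov models that withstand this interference, with no need to account for 6mA explicitly.

Start by aligning standard Guppy high-accuracy basecalls to your fragment with minimap2. Call CpGs with nanoHiMe, reading a log-likelihood ratio of 1.5 or more as methylated and −1.5 or less as unmethylated. Assign each template using only those confident calls.

Next, make a separate nanoHiMe pass for 6mA, using windows about 50 bp wide. Begin with a stringent cutoff of 32 and tune it against your free-Hia5 sample. Link the results by read and position, then compare bound fractions between templates.

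Published support is slim, but you can easily check this yourself. Sequence separate aliquots of unmethylated amplicon given no enzyme, M.SssI, Hia5 or both, and confirm that template assignment stays accurate when 6mA is present.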